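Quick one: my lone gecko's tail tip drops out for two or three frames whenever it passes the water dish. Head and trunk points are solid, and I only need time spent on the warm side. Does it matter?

No, it doesn't matter. Time on the warm side depends on where the gecko's body is, and your head and trunk points already give you that. There's no need to relabel, retrain or fill in the tail gaps.

Use one trunk point, count the frames it spends on the warm side of your boundary, and divide by the frame rate. Just make sure your script doesn't discard a whole frame when any point is missing, or average the tail into the body position, and you're ready to analyze.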